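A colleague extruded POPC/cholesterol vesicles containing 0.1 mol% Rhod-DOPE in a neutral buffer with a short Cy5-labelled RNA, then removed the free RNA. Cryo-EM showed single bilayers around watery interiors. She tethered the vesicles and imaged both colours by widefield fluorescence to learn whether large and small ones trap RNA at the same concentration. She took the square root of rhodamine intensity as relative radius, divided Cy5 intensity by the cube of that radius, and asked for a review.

Her calculation is appropriate for these vesicles. The square root needs a second look when Rhod-DOPE has been premixed into ionizable-lipid RNA nanoparticles. In those, rhodamine can follow volume, probably because the anionic dye is captured inside with the RNA by lipid that is cationic during acidic mixing. Cargo divided by rhodamine then barely changes with size, and a labelled PEG-lipid is the better reporter of area.

Her sample consists of single bilayers enclosing water. There is no cationic lipid to attract the dye and no lipid-filled core to hold it. The dye sits in the membrane, so its amount grows with radius squared.

She should proceed as planned. After subtracting local background and bleed-through, she can calculate relative RNA concentration as Cy5/(rhodamine)^1.5 and average it within bins of relative radius. Vesicles without RNA belong in those averages, since small volumes sometimes trap nothing by chance. A level plot means equal concentration across sizes. In that case, the plain Cy5/rhodamine ratio will double whenever the radius doubles.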